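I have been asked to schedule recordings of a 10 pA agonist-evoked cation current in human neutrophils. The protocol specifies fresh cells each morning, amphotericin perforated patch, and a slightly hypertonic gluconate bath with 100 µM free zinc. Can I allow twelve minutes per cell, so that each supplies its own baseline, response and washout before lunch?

Neutrophils deteriorate quickly, but using each preparation that same morning answers that worry.

More interesting is the assumption that a background stays off throughout a long measurement. Any activity left in a suppressed pathway can swamp a small signal. In conventional neutrophil recordings, dialysis activates anion current within minutes despite hypertonicity, and gluconate carries enough to inflate outward readings. That would call for a blocker such as NPPB.

However, this protocol uses amphotericin. The patch stays unruptured, the cell escapes wholesale dialysis, and under these conditions the anion current remains essentially absent. I have no reason to shorten the recordings or add an anion blocker. I will book twelve minutes per cell, plus time for sealing and perforation, and use the bath as written.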